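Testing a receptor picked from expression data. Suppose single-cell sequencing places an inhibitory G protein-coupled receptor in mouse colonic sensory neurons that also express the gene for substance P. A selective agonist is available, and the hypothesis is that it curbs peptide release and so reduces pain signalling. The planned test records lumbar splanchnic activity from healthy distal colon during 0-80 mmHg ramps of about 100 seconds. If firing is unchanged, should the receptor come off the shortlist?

**Background.** Distension-evoked firing in healthy mouse colon depends detectably on substance P under some filling conditions and not under others. On the planned ramp, neither 10 µM aprepitant, an NK1 blocker, nor 100 µM cromolyn, an inhibitor of chemically evoked substance P release, measurably reduces it. On a slow ramp to 120 mmHg, both take about a third off the overall response. Where blocking the peptide's receptor changes nothing, an agonist that curbs its release can easily look inert.

**Procedure.** Use the slow ramp for this test.

1. Include 10 µM atropine and 10 µM nifedipine to suppress contractions.
2. Close the outflow and infuse at 1 mL/h to obtain two reference ramps from 0 to 40 mmHg.
3. Allocate separate preparations to agonist, vehicle or 10 µM aprepitant. Leave the treatment on for the rest of the recording.
4. Infuse once from 0 to 120 mmHg at 1 mL/h, allowing about 6-10 minutes. Keep both the low rate and the high endpoint.
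5. At each pressure, calculate 100 × (firing − baseline) ÷ the baseline-subtracted peak of the second reference ramp.
6. Plot this against pressure and compare the areas under the curves between groups.

**Is this sure to work?** You can rely on these conditions to expose NK1-dependent firing in healthy mouse distal colon, with much of the response remaining after blockade. It isn't established that release inhibitors other than cromolyn will show up, so the agonist's effect is the thing you are finding out. The aprepitant group tells you whether your preparations were able to answer.

**Next action.** If aprepitant does not differ from vehicle, sort out the assay before judging the receptor. If aprepitant works and the agonist does not, you have a meaningful reason to lower its priority. If both reduce firing, keep the receptor and investigate its mechanism.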